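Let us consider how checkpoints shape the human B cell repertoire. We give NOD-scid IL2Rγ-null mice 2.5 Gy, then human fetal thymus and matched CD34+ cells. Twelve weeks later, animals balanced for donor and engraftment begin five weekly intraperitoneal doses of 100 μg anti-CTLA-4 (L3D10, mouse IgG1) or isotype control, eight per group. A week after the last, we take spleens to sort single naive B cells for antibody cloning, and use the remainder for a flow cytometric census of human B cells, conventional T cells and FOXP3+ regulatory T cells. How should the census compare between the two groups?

The antibody is a mouse IgG1, which matters because regulatory T cells express the most CTLA-4, and an antibody coating them could remove them as well as block the molecule. We would then be studying the loss of a whole population. Depletion, however, needs effective killing machinery. Mouse IgG1 engages the inhibitory FcγRIIB and the activating FcγRIII, but scarcely binds FcγRI or FcγRIV, making it a weak depleter. Our hosts also lack mouse NK cells and lytic complement, and human NK and myeloid cells develop poorly in them. Mouse phagocytes remain, but splenic regulatory cells hold most of their CTLA-4 internally and present a sparse target. Substantial depletion is therefore unlikely.

We expect a broadly similar census in the two groups, with comparable proportions of B cells and conventional T cells, and with FOXP3+ cells preserved. Blockade may increase T cell activation and modestly expand either T cell subset by freeing CD28 costimulation. Any change in naive B cell specificity will have to emerge from the cloned antibodies, since it can occur without a change in cell numbers.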